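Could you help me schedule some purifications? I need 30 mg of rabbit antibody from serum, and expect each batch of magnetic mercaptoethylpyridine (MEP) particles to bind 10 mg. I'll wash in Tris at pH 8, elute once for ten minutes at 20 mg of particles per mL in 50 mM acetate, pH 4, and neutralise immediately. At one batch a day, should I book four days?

People usually fret about acid damage, but ten minutes at pH 4 with prompt neutralisation is mild for most antibodies.

Your timetable depends more on how much one small volume can extract from a crowded suspension. With no flow to carry molecules away, release stops once rebinding balances it. A weak solution may also be unable to shift conditions at so much surface, leaving that balance on the side of the solid.

Four days assumes that you recover 75% of what binds. With your particles and dilute acetate, it can be under 20%. You would finish with less than 8 mg, having spent four batches of serum, and the full job would take over fifteen days.

Settle the eluent before booking. Lowering the pH further may gain nothing, because in concentrated MEP suspensions the acetate strength and particle concentration can count for more. Try 0.5 M acetate, made from roughly 0.08 M sodium acetate and 0.42 M acetic acid and adjusted to pH 4. It can release about 75%, probably through stronger buffering or higher salt, but expect purity to fall from above 90% to around 75%.

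Not every lab sees this, so spend a day comparing 0.05 to 1 M on aliquots at 20 mg/mL, with an antibody-specific assay and a gel for albumin. If 0.5 M performs as hoped and is clean enough, book four days and elute each batch twice, which should give about 36 mg.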